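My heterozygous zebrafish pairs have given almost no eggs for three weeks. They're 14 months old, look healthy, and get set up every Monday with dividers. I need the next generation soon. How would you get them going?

At 14 months they're probably just past their peak, and rest with extra feeding often brings them back. Set up some young wild types alongside them. If those fail too, check for light at night, temperature (27 to 28°C, including the crossing tanks overnight), pH and conductivity.

1. Rest them for 10 to 14 days, feeding two or three times daily, including live brine shrimp.

2. Set up several tanks in late afternoon, each with two plump females and one male, swapping the usual partners. Add a plastic plant.

3. At lights-on, replace the water with fresh system water, pull the dividers and tilt the inserts to make a shallow end. Leave them undisturbed for two hours.

4. Since time matters, outcross a few of each sex now to proven wild types aged four to eight months. This shows which sex is failing and secures the line. Half the offspring will be carriers, ready to incross in about three months.

If nothing works after two attempts, ask your facility to do IVF with carrier sperm and young wild-type eggs, and freeze sperm at the same time. Swollen females that won't lay may be egg-bound, and gentle stripping under anaesthetic by someone trained can help. The first clutch after a gap is often poor, so try those females again a week later.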